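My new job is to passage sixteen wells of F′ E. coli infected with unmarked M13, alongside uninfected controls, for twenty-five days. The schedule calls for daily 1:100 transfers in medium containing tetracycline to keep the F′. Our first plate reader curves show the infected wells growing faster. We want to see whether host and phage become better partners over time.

Simply diluting yesterday's culture could leave most wells without phage, probably because some daughters inherit none. Neither tetracycline nor the early growth advantage ensures that M13 stays.

I will therefore add about 1% uninfected ancestor daily, grown fresh from frozen stock. Assuming similar densities, every well, controls included, gets 196 µl of medium, 2 µl of old culture and 2 µl of ancestor diluted 1:100.

Wells can stay fast after losing phage, so every fifth day I will spot each well's filtrate on an ancestral lawn and check negatives by PCR.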